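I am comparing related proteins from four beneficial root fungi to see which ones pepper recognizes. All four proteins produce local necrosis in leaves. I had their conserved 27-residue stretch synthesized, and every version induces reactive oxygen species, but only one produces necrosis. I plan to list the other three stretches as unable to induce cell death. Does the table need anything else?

Retest those three first, because a nonlethal free peptide can kill once fused to a carrier. Express all four stretches behind His-tagged maltose-binding protein, purify them without cleavage, and confirm their masses. Apply one molar dose well above the parent proteins' half-maximal concentrations, alongside matching peptides, identically purified carrier and full-length fusions. Follow necrosis over days two to five in three separate experiments. Enter "inactive at this dose" only where a fusion consistently resembles carrier while its parent kills. Support beyond one protein family is lacking, so tabulate both formats.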